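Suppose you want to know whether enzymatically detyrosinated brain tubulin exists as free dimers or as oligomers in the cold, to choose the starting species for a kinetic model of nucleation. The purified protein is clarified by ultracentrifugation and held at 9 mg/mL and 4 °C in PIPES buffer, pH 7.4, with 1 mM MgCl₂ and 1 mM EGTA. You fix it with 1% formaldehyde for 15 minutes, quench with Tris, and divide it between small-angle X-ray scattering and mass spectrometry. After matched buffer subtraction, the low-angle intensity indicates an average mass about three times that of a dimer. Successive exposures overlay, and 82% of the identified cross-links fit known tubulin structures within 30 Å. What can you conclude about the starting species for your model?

The scattering describes tubulin after fifteen minutes in formaldehyde, while my model needs the state before fixation. At 9 mg/mL, the dimer is about 90 µM. Cold and modest magnesium discourage microtubule growth, but tubulin can form curved oligomers and rings in the cold, so a threefold mass is physically plausible.

Radiation damage seems an unlikely explanation because successive exposures overlay. Ultracentrifugation should have removed large pre-existing aggregates, and matched subtraction should account for the fixative and Tris. An ordinary concentration error would hardly give a factor of three. I therefore accept that the fixed sample contains larger species, although a weight average cannot distinguish three-dimer particles from mostly dimers with a few large assemblies.

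Did fixation preserve those species or make them? A brief treatment with 1% formaldehyde is familiar from work on cells, and reading it as a snapshot of purified protein requires that separate molecules rarely become joined. Here the dimers are about 8 nm long and only about 26 nm apart, colliding constantly in roughly 330 mM formaldehyde. Cold slows the chemistry, but each captured encounter persists, so oligomers could accumulate from a population that was mostly dimeric at any instant. Quenching would not undo that.

The 82% agreement does not settle this. Links within a dimer would fit known structures whether or not that dimer was later joined to another, and very few joining links are needed to triple the mass. Nor does the remaining 18% prove an artefact, since flexibility and misassignment also produce violations. Both measurements share the same fixation, so neither independently vouches for it.

I conclude that the starting species is still undetermined, and I am confident these data do not justify building oligomers into the model. Fixation-induced growth is a serious risk, though unproven. I would run one SAXS dilution series on unfixed, freshly clarified protein in the same buffer at 4 °C, from 9 down to about 1 mg/mL, and take the starting state from that.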